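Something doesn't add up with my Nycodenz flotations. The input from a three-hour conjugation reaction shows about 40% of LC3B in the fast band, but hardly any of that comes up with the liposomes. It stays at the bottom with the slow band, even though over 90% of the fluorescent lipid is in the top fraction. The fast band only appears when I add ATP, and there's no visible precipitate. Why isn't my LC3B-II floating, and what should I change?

Most of your fast band probably isn't LC3B-II. My bet is LC3B-AMP, the adenylated intermediate made by ATG7, which needs ATP and can run in much the same place but has no lipid anchor. Your liposomes are floating well, so leave the gradient alone.

Run the reaction without liposomes, and separately without ATG3. If the band persists, it isn't lipidation. Intact mass spectrometry of the bottom fraction should confirm the adenylate as a gain of 329 Da.

Then work on the transfer step. Check ATG3 first, looking for its LC3B thioester on a nonreducing gel, and try a fresh preparation with an intact, untagged N terminus, which it needs to engage membranes. Next, make the liposomes more permissive, with 40 to 50% DOPE, extruded to 50 to 100 nm. A reasonable start is 5 µM LC3B, 0.5 µM ATG7, 1 to 2 µM ATG3, 1 mM lipid, 1 mM MgATP and 1 mM DTT at 37 °C for an hour. Adding ATG12-ATG5-ATG16L1 helps considerably, especially with less PE or larger vesicles.

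If the band does require both ATG3 and liposomes, it may be real LC3B-II on dense, lipid-poor aggregates too small to see, so use more lipid and less protein. Either way, load equivalent proportions of every fraction and count only what floats as confirmed product.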